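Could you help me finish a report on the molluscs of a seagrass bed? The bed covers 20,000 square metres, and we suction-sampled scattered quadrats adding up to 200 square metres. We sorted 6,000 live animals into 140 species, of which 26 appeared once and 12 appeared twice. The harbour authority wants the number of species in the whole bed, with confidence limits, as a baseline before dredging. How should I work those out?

Tallies like yours arise when quadrats catch the common species but only a chance selection of the rare ones. Your limits must reflect that selection.

Your singletons and doubletons suggest a logseries; confirm with a chi-squared test. With s = 140 and n = 6,000, solving s = α ln(1 + n/α) gives α ≈ 25.6. For sampled area a and bed area A, set ω = aα/n. Then S = α ln(1 + A/ω) ≈ 258.

The crucial choice is the variance. Fisher's formula flattens at α ln 2 and gives a standard error near 4, overlooking that you sampled just 1%. Instead take U = S − s, x = a/(a + ω) and X = A/(A + ω), and calculate

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

This adds parameter uncertainty to chance variation in the unseen species. The standard error is about 15.5, so give 258 ± 30 as your 95% limits. Simulate and refit surveys from the fitted model to check coverage.

Tell the authority that these limits assume a logseries throughout the bed and omit clumping. Field checks support only doubling the sampled area.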